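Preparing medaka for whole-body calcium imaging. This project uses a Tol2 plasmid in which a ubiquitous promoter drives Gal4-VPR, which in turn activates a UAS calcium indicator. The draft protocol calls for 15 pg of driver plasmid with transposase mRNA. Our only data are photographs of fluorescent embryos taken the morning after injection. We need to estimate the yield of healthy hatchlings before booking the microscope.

The detail that matters is Gal4-VPR being expressed everywhere from an integrating vector. In zebrafish, this dose kills essentially all embryos by day five, while most tolerate QF-VPR, which implicates Gal4's DNA-binding domain. That evidence comes from one laboratory and may not transfer to medaka, so check first.

1. Build a matching QF-VPR driver and QUAS indicator, because changing drivers is the first remedy to try.
2. Inject each driver at 1, 3, 7.5 and 15 pg, using about 100 embryos per condition across three clutches. Keep transposase in, because omitting it can hide toxicity.
3. Include transposase alone and a frameshifted driver with transposase. If both are harmless, excess deaths point to the protein.
4. Count normal, deformed and dead animals through hatching, since early fluorescence cannot predict survival.
5. Divide the hatchlings required by the healthy, indicator-positive fraction of injected eggs, and add a margin. If that fraction is almost zero, change the driver or restrict its expression, because the few survivors probably express too little for imaging.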